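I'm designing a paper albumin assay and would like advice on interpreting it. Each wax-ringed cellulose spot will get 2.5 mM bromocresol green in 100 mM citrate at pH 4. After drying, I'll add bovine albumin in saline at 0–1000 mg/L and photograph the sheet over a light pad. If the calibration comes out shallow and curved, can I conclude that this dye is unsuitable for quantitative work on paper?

You would be judging a reagent from a single formulation, and one that resembles its liquid recipe. Conditions that serve well in a tube can serve badly once dried into a solid, so a poor result may belong to the conditions alone.

Two of yours are likely to count against the dye. On paper, pH 4 gives bromocresol green a shallow slope, and 100 mM citrate can bend its response. You could get exactly the curve you describe and discard a usable assay. Why paper behaves this way is unresolved. The wet spot may not share the stock's pH, but that isn't an established explanation.

The practical point is that this dye wants about one pH unit more than convention suggests, with little buffer. Keep 2.5 mM dye, but use 10 mM citrate at pH 5, which can steepen the calibration two- to threefold relative to pH 4. Even 50 mM citrate costs roughly a third of the slope.

Prepare triplicate curves at pH 4, 5 and 6 on the same day, and read the red channel 15 minutes after adding sample. Don't disqualify a spot because its blank looks green. Compare detection limits and linear ranges as well as slopes, because pH 6 may be steeper still but straight over only a narrow interval. Then vary the citrate around 10 mM, and judge the dye on its best curve.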